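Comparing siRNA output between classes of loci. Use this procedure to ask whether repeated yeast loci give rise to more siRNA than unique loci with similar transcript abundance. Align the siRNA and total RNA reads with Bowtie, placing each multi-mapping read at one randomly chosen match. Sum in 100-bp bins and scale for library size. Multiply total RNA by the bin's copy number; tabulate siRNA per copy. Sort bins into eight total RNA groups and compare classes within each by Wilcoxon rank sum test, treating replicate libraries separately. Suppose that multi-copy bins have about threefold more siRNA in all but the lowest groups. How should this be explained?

The obvious reading is that repeated loci yield more siRNA than unique loci with a comparable amount of transcript.

Because only total RNA is multiplied by copy number, the unequal treatment might seem to create the difference, so work out which way it pushes. Random placement divides a family's reads among its copies, leaving both raw counts as per-copy values. Multiplying total RNA restores the abundance of that sequence from the whole family, whereas siRNA remains the share assigned to one copy.

Take a ten-copy family with 1,000 RNA reads in all. Each bin receives about 100, is corrected to 1,000, and is compared with unique bins having 1,000. If both classes made siRNA equally efficiently per transcript, the repeated bin would show only a tenth as much siRNA as the unique one. The procedure therefore works against the repeats and cannot generate their excess. A threefold excess per copy in this example would mean roughly thirtyfold more siRNA from the family as a whole.

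The reading holds, and the threefold figure understates the difference per transcript. Repeated loci are preferential sources of siRNA, beyond what their transcript abundance explains. A plausible reason is that they more readily supply complementary sense and antisense RNA for Dicer, although this comparison does not test the mechanism. The lowest groups may simply have too few reads, or too little RNA to form duplexes, for a difference to appear.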